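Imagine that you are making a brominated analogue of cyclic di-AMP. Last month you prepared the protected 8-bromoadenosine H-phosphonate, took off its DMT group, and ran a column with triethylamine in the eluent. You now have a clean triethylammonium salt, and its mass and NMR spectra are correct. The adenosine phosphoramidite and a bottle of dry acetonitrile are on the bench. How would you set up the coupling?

Most of you would reach for an activator. But will that powder dissolve? Such salts sometimes barely enter acetonitrile, and then you can pile in pyridinium trifluoroacetate or swap to ethylthiotetrazole without fixing anything.

So, by default, we run the detritylation conditions on a compound that has no trityl. Check that your protecting groups can take it. Per millimole, use 12 mL of dichloromethane, ten equivalents of water and 12 mL of 6% dichloroacetic acid in dichloromethane. Give it ten minutes, add eighteen equivalents of pyridine, strip the solvent, and strip three more times from anhydrous acetonitrile.

Resist cleaning it up, because the leftover pyridinium dichloroacetate is probably your activator. Watch the residue dissolve in dry acetonitrile at about 0.4 molar, and then add 1.3 equivalents of amidite solution to reach 0.1 molar. Allow ten minutes, with nothing else added, before you oxidize.

This advice rests on slender evidence, and a freely soluble salt may not need it. Judge your own substrate by whether it dissolves and gives the phosphite triester peak near 140 ppm.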